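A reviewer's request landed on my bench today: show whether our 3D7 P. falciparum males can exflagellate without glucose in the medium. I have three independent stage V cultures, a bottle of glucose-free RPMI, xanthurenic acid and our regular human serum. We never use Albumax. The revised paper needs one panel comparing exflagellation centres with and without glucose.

Our normal 10% serum would bring along about 500 µM glucose, enough for a full response. I am tempted to leave it out, but then counts would swing between runs even with glucose present, spoiling my positive control. I need a trace of serum. I will put 10 µL into each 10 mL of wash and activation medium, making 0.1%. That means roughly 5 µM glucose, when half-maximal exflagellation takes about 100 µM. Our pool may behave differently, so I will check that every culture gives nothing without glucose and, with it, matches our normal medium.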